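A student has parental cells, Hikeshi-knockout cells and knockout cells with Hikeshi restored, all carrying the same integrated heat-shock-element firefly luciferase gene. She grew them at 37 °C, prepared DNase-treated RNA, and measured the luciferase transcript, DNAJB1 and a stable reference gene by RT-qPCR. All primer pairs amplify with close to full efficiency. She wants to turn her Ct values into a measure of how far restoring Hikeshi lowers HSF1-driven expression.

Start from what generates the signal. At steady state, transcript abundance M equals transcription rate divided by the RNA decay constant. Luminescence would add two further factors:

Light ∝ M × translation rate per transcript × lifetime of active enzyme.

The last factor matters when untargeted Hsc70 is overexpressed in cells lacking Hikeshi. Largely unable to reach nuclear HSF1, the chaperone may preserve cytoplasmic luciferase and push light upward. This student, however, measured RNA, so enzyme lifetime never enters her data, and ordinary relative quantification applies.

Each PCR cycle doubles the product, and the threshold is crossed at a fixed amount. Thus M × 2^Ct is constant, and M ∝ 2^(−Ct).

Correcting for input gives ΔCt = Ct(target) − Ct(reference).

Comparing lines gives ΔΔCt = ΔCt(sample) − ΔCt(parental), so relative expression is 2^(−ΔΔCt).

She should calculate this for both targets and run her statistics on ΔCt values from independent cultures. Assuming comparable RNA decay, a return of both transcripts toward parental levels can be read directly as reduced HSF1-driven expression.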